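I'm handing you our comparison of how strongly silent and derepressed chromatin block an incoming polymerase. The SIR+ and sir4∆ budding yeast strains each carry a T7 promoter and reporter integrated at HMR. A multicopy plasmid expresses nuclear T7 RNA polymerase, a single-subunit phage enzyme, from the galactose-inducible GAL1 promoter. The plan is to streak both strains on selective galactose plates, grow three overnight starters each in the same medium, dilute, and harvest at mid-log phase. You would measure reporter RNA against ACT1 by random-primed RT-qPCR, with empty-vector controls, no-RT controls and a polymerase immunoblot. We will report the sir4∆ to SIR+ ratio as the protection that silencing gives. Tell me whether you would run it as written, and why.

Let's start from the ratio and see what has to be true for it to mean protection. Reporter RNA must come from T7 polymerase, both strains must experience the same polymerase challenge, and the templates must still be the ones we meant to compare.

Host transcription of derepressed HMR could inflate the numerator, but the empty-vector controls measure that. DNA contamination is covered by the no-RT controls. T7 transcripts may lack normal tails, but random priming handles that, and I see no strong reason for their decay to differ between strains.

Now, how long has the polymerase been on? From the streak through the starter to harvest, it is expressed for something like thirty generations or more. I know T7 polymerase is fast and processive, and it does not obey ordinary yeast termination signals reliably. Heavy expression and transcription into neighbouring DNA could slow growth, and the transcriptional cost should be greatest where the promoter is most accessible, in sir4∆. A multicopy plasmid varies from cell to cell, and selective medium preserves only its marker. We could therefore be enriching for cells with fewer copies, an inactive polymerase or a damaged promoter, preferentially in one strain. That would shrink the ratio without silencing being any weaker.

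Wouldn't the immunoblot catch it? It would show a drop in abundance, although only after the cultures were spoiled, and it would miss full-length inactive enzyme or a promoter mutation. Three starters would not rescue us either, since all face the same pressure and could agree nicely. Prolonged transcription might also erode silencing in SIR+ cells, again shrinking the ratio. I can't say either effect will occur, but continuous induction invites both and offers nothing the question needs.

So I wouldn't run it as written, and I'm fairly sure the change is worthwhile. I'd streak on selective glucose, grow the starters and dilutions in selective raffinose, and add galactose at mid-log phase for about two hours before harvest. With your existing controls, I'd report the background-subtracted ratio from that first, brief exposure to the polymerase.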